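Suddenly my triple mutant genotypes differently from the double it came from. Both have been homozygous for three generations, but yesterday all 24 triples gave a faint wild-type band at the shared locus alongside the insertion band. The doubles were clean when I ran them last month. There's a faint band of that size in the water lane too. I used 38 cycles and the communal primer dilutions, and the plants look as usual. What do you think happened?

It's almost certainly PCR contamination, and your triples are very likely fine. The water lane has the same band, and 38 cycles will amplify a trace of template. Stray pollen or mixed seed wouldn't explain that control, and last month's doubles may simply predate the problem.

There are three likely sources, in this order:

- The communal primers may have picked up wild-type DNA or old product. Make your own dilutions from the stocks.
- The water or master mix may be contaminated, so open fresh aliquots.
- Pipettes may be carrying amplicon. Use filter tips, wipe down with 10% bleach followed by water, and set up away from the gel area.

Replace everything at once and rerun four triples, a double, Col-0 and two water controls at 30 to 32 cycles. Include a heterozygote or mixed Col-0 and mutant DNA to show that a real wild-type allele still amplifies clearly.

If the triples and water lack the band, carry on. If the water still has it, reorder the primers. If only the triples keep it, extract fresh DNA, since the preps may be contaminated too. Let the others using those dilutions know, as their homozygotes could be getting scored as heterozygotes.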